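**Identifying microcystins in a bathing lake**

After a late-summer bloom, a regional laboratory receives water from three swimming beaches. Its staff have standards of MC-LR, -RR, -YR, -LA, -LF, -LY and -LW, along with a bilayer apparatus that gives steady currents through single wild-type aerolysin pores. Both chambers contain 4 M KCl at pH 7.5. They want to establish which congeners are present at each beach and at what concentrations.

Success depends chiefly on keeping the analyte dilute. Aerolysin is an efficient trap for microcystins and may hold one for hundreds of milliseconds. The micromolar doses familiar from α-hemolysin produce two-level blockades that often do not clear, so more analyte can yield fewer readable events.

1. **Load sparingly.** Add each standard separately to cis, using at most 25 nM for MC-LY and MC-LW and about 50 nM for the other five.

2. **Fix one voltage.** This panel needs 160 mV, because MC-LF, -LY and -LW stay too long at 100 mV. A panel of only MC-LR, -RR and -YR separates best at 100 mV.

3. **View the raw signal.** Each event should reach one level and return to baseline. If events step or stick, dilute and verify the voltage. If they are clean but rare, keep recording, since rates under one per second are workable.

4. **Build the library.** Acquire more than 500 events per congener using at least three pores, accepting durations up to 10 seconds. Percentage blockade is 100 × (I₀ − I)/I₀, for open current I₀ and blocked current I, and should fall around 40–60%. Fit Gaussians to blockades and exponentials to dwell times.

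5. **Prepare the water.** Pass it through a 0.2 µm filter and dissolve solid KCl to 4 M. Try it without preconcentration, diluting anything above the working range.

6. **Assign peaks.** Rely on blockade, as dwell times overlap. Neighboring peaks may differ by only two percentage points and shift in lake water, so spike standards sequentially. MC-RR shows two populations at 160 mV.

7. **Quantify.** Derive frequency from an exponential fit of inter-event times, then compare it with blanks and that congener's calibration under identical conditions.

The loading values have limited support, and MC-LR's overload point between 50 nM and 2 µM is unknown. Check yours with a dilution series, repeating it for any other pore or electrolyte. Field validation is also slight, so confirm early results by LC–MS/MS.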